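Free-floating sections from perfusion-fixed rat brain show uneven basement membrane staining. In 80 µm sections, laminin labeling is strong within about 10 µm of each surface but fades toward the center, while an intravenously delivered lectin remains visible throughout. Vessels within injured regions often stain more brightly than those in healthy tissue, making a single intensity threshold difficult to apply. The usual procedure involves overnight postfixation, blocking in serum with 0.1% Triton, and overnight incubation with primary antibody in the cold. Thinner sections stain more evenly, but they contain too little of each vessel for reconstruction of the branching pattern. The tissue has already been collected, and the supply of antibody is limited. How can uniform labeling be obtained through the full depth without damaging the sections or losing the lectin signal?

The likeliest problem is poor antibody penetration, since the lectin labeled vessels from within and never had to diffuse through the section. Stronger permeabilization and a longer, warmer incubation should help most.

Block overnight in 5% serum with 0.3 to 0.5% Triton, then incubate in primary for three days at room temperature with gentle rocking, the same detergent and 0.02% azide. Give the fluorescent secondary two days, with several hour-long washes after each antibody. Conserve antibody by using 200 to 300 µL in sealed wells rather than diluting further, and keep everything dark.

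Test spare sections first, then cut across one and image the exposed edge. A dim center confirms poor penetration. If labeling stops at a sharp front, abundant laminin may be depleting the antibody, so replenish it midway. If the center remains weak, fixation may be masking the epitope. Try pepsin at about 0.5 mg/mL in 0.01 M HCl for 5 to 10 minutes at 37°C, checking lectin signal and tissue integrity, especially in lesions. Avoid boiling. The fallback is registering serial 40 µm sections.

Brighter injured vessels may persist because injury can increase both laminin expression and accessibility. Segment with local thresholds or a vesselness filter, using the lectin as a cross-check while remembering that it misses unperfused vessels.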